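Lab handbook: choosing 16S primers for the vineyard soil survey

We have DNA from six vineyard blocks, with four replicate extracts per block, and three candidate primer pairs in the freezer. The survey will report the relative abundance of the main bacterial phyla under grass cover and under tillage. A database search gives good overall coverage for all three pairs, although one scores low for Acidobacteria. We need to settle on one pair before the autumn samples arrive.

1. Measure the groups independently, by qPCR on the very extracts you will sequence. Assay Acidobacteria, the dominant groups and total bacteria, preferably with two total assays. Use plasmid standards, check efficiencies and melting curves, and divide group copies by total copies. This matters most because a low coverage score does not reliably give even the direction of the error. Acidobacteria will be overrepresented if ours amplify better than the community average, which permissive annealing, worse-matched competitors or unusual local lineages could allow.

2. Rescore all three pairs against a current database, using both plain mismatch counts and PrimerProspector's weighted scores. The more lenient plain counts may track sequencing better. Reject nothing yet.

3. Sequence the same replicated extracts with every pair under survey conditions. Primers can separate samples more than soils do, and changing the annealing temperature can change the bias.

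4. For each pair, divide each group's read share by its qPCR share, and calculate the rank correlation across groups. A ratio above 1 is an excess and one below 1 is a deficit, provided the departure exceeds replicate variation. Look for both, because one inflated group pushes all the others down.

5. Classify the reads in each amplicon length peak before tightening size selection. Many Alphaproteobacteria give shorter products across V3, so an extra peak may be real.

6. Keep the pair that best combines qPCR agreement, richness at equal depth, reproducibility and few organelle reads. Higher predicted coverage guarantees none of these.

7. Check important disagreements with a mock community or shotgun sequencing, because qPCR primers have biases too.

The evidence for reversed predictions is thin and supplies neither a proven mechanism nor a correction factor, which is why we test our own soil. Mismatches near the 3′ end can still cause real losses, and stricter annealing may worsen them.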